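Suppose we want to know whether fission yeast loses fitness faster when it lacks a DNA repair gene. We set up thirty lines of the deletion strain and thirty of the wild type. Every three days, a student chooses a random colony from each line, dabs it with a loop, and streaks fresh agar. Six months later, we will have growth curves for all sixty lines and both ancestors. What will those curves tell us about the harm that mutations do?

A colony contains more than one environment. At the rim, cells have food and room to divide, while in the interior they go hungry. The rim is thought to reward rapid growth, and the interior the ability to hang on.

Now think about our student's hand. If it always goes for the middle, she may spend six months breeding slow, tough yeast, and we will blame the slowness on mutational damage. If it goes for the rim, she may hide real damage. That pattern is known from E. coli. Its size in fission yeast is uncertain, though you could find out by running each picking style side by side.

So we have her take everything. She marks the plate before inoculating it, and on day three collects the complete isolated colony closest to that mark. She vortexes it in a milliliter of sterile buffered saline until the clumps are gone, dilutes, and plates at once. Position no longer decides who becomes a founder.

Faster mutants still gain while each colony grows, so remember that some selection remains in our curves.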